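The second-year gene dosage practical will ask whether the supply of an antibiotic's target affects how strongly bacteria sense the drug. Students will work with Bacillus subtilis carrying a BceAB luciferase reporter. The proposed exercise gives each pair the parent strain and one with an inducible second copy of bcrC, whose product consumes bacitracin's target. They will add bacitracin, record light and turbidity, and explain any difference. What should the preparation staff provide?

1. Add a bcrC deletion strain. The overproducer grows well and loses over half its high-dose signal, which invites a conclusion that dimming cannot support.
2. Supply mersacidin too. It binds lipid II, yet overproduction weakens its response as well.
3. Prepare triplicate dilution series with drug-free controls, so students can fit half-maximal doses. Deletion lowers bacitracin's about a hundredfold and spares mersacidin's.
4. Rehearse with the class strains, because the outcome is not the same in every lab.
5. Award credit for target dependence only when students argue from a bacitracin-specific shift.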